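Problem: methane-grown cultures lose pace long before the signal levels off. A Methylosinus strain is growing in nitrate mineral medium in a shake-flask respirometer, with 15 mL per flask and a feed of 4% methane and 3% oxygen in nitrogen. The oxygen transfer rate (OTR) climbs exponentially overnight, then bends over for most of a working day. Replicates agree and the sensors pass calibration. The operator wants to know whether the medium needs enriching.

Such curves arise when a culture approaches its transfer limit in oxygen-poor gas. Transfer follows OTR = kLa × (C* − C), where kLa is the transfer coefficient, C is dissolved oxygen, and the saturation value C* tracks headspace oxygen. A given uptake removes seven times as large a share of that oxygen at 3% as in air. It dips during valve closures and drifts down as respiration rises, so the driving force shrinks while demand grows. This probably helps replace the sharp corner seen in air with a shoulder lasting hours, although the link is unproven and the cells' oxygen affinity may contribute.

Do not enrich the medium because of the shape alone. Inspect the raw oxygen trace for dips and drift, then run 8, 15 and 25 mL fills. Under transfer limitation, larger fills slow earlier and plateau lower. Also double the nitrate at one fill, since a bend caused by nitrate exhaustion should move. Fit growth only where ln(OTR) is linear in time, because including the shoulder lowers the estimate.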